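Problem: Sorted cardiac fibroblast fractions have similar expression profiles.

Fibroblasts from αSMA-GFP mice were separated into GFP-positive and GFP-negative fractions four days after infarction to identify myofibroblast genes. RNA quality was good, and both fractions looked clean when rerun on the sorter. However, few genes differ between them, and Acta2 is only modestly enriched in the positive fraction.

Suspect myofibroblasts in the negative fraction. This early, green cells are mostly genuine, but the reporter can miss roughly 80% of cells containing αSMA protein. Rerunning GFP only tests the sorter.

Evidence across lines is thin, so confirm by co-staining GFP and αSMA in your own day 4 fibroblasts. If many dark cells stain, repeat the sort on fixed cells using αSMA antibody, after piloting RNA recovery. Use cells lacking both signals as the comparator. Alternatively, validate day 10, when agreement should exceed 90% both ways, and accept the later biology.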